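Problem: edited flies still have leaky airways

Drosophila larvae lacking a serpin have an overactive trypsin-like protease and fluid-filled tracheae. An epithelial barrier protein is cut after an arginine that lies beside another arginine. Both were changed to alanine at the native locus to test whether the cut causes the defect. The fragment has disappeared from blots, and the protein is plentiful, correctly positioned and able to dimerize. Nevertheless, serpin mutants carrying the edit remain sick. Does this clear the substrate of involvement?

**Possible cause:** The edit may have replaced one barrier defect with another. Losing both arginines can leave a protein almost useless even when its amount, position and dimerization look normal. The cross cannot yet be interpreted.

**Remedy:**

1. Test the allele with the serpin present. Compare homozygotes with wild-type, substrate-null and protease-null larvae for survival, tracheal histology and quantified dye penetration. If they look like substrate nulls, retire the stock from rescue experiments. If they look like protease nulls, some normal cutting is probably required.

2. Rebuild an unsuitable allele with one change. Put glutamine in place of the arginine directly before the cut, which removes the charge with little change in bulk, and restore its neighbor. One substitution can prevent most excess cleavage, leaving little for a second to add. Reject variants that fail in cells, but put those that pass through step 1, since single mutants can also be impaired.

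3. Measure the remaining cutting in larvae, where activity missed in culture may show. Run healthy controls, serpin mutants and edited serpin mutants on one blot, and calculate the cleaved-to-intact ratio for each. Calling these H, D and K respectively, the fraction of excess cleavage prevented is (D − K) / (D − H). Alter further residues only if substantial cutting remains, as it may when several sites are used.

4. Repeat the rescue cross. Examine a stage when serpin mutants are already affected but larvae carrying only the edit still look normal.

5. If rescue fails again, remove the protease from the edited serpin mutants. Improvement with unchanged substrate cleavage implicates something else the enzyme does. Check total substrate as well, because it may disappear by another route.

**Limits:** This advice derives from a single mouse protein. A double alanine allele might fail through structural damage or through fuller blockade of necessary cleavage, so let the fly comparisons determine which stock is usable.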